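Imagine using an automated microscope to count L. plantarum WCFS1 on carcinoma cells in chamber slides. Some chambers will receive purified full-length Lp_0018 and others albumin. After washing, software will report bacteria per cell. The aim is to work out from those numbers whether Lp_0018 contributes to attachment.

Each image records natural attachments, minus those blocked, plus those the added protein creates. Full-length Lp_0018 binds both partners, so the last term overwhelms the others, raising counts around ten- to thirtyfold at 10 µg/ml. Seeing blockade therefore requires the substrate-binding domain, which cannot hold bacteria.

Check your domain preparation against both partners. If it binds bacteria or misses host cells, redraw its boundaries. Otherwise, image it alongside full-length protein and albumin at that concentration. If counts fall below albumin, even modestly, pursue the candidate. If they match, try another line or more domain.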